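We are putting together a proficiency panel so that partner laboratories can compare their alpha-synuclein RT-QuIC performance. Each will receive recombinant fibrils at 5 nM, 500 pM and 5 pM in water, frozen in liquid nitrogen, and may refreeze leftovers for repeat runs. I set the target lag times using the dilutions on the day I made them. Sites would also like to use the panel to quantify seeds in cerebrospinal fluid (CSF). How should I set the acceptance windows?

Change what you ship before setting any windows. Fibrils frozen after dilution in water can seed markedly faster after a single thaw, and faster again after five. A competent site could miss your targets, especially at 5 pM.

Send concentrated stock in single-use vials, with instructions to dilute just before plating. Fibrils diluted in seed-negative CSF are another candidate, since cycling does not obviously alter them.

Support for the freezing effect is narrow, so validate your own lot. Put full dilution series in water and CSF through zero, one and five cycles, then run them together with replicate wells and unseeded controls, on three independent occasions. Fit lag = a − b × log10(concentration) over the straight region. A sample shifted by Δt reads as 10^(−Δt/b) times its true concentration. If slopes differ, no single offset will repair the targets. Test storage time separately.

For clinical samples, each site should calibrate in negative CSF and spike one dose into several donors' fluid beside water. CSF may promote seeding at one site and inhibit it at another, and quantities across donors should be labelled approximate.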